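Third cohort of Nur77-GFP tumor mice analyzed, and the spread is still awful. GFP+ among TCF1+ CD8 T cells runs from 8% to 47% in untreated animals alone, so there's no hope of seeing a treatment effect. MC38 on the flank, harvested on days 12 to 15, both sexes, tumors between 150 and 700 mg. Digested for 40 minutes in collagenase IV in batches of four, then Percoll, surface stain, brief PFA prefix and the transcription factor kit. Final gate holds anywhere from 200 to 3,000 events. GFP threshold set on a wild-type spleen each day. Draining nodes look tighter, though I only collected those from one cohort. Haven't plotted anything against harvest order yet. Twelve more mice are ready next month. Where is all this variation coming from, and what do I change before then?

My best bet is that handling adds a lot of noise to real differences between tumors. Nur77-GFP can be induced while T cells sit warm with dissociated tumor, although 40 minutes alone leaves little time for new fluorescence, so long waits matter more. I'm more suspicious of fixation, because transcription factor buffers leach GFP and a brief prefix protects it unevenly. A spleen threshold also misses tumor autofluorescence. Meanwhile, a nearly fivefold weight range across four harvest days could change antigen exposure considerably. Counting is a smaller problem, since 200 events gives roughly six points either way at 95% confidence. The tighter nodes fit either handling or tumor biology.

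First I'll plot the existing data against staining day, batch, harvest order, weight, sex and event count. Steps between days or batches implicate fixation or gating, drift with order implicates waiting, and a weight trend suggests biology. I'll also check whether the outliers are rich in CD44-low cells, because naive cells from blood or a captured inguinal node are TCF1+ and would distort the gate.

Before next month, I'll mince and split two or three spare tumors to compare immediate with delayed processing, and unfixed with fixed cells. For the prefix, I'll try 2% methanol-free formaldehyde for a timed 30 minutes at room temperature. If fixation still costs signal, I'll stain live and use Slamf6+ TIM-3-negative cells as the TCF1 surrogate.

The twelve will be randomized by tumor volume, balanced for sex and harvested on one day, with treatments mixed across batches. Everything stays on ice outside a timed digest. I'll drop Percoll, acquire the whole sample, aim for 1,000 gated events and gate on CD44+ PD-1+ cells. A wild-type tumor will set the threshold, and an aliquot of one reporter spleen in each batch will track GFP loss. I'll record median GFP and collect every draining node.

If split samples agree but mice still differ, the spread is biological. Six per arm will then detect only a large effect, so I'd add p15E tetramer to reduce bystander variation and use this cohort to size a larger study.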